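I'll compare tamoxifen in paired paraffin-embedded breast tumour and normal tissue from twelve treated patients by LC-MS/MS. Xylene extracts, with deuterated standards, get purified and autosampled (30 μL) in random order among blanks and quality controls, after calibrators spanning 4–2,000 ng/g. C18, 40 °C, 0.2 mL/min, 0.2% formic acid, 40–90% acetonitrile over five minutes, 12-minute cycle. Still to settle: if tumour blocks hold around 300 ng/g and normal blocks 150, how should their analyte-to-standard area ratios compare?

We can start with what the area ratio tracks, which is tamoxifen extracted divided by deuterated standard added. If we assume roughly 5 mg of material per extract, tumour supplies 1.5 ng and normal tissue 0.75 ng. Injecting perhaps a third puts about 0.5 and 0.25 ng on the column, around a picomole. That is easily detected and far below column capacity. Both concentrations are also well inside calibration, with the lower nearly forty times the bottom standard and the higher about a seventh of the top, so saturation shouldn't compress the difference.

Could carryover do so? Tamoxifen is a sticky amine, and a rough 0.1% carryover from the top calibrator would add the equivalent of 2 ng/g. To pull a twofold difference down to 1.5, we would need an extra 50 ng/g in the normal sample, or 25 times that much. Our blanks would show this clearly.

Next, let's consider fat and wax outlasting the run. Assuming a 2.1 by 100 mm column, its liquid volume is roughly 0.2 mL, so we pass about one volume a minute. The seven minutes after the gradient give us about seven volumes for washing and re-equilibration, which is modest but workable. Protonated tamoxifen should elute within the gradient, while residual lipid could linger and suppress later injections, especially after fatty normal tissue. However, purification reduces that load, the nearly coeluting standard is suppressed along with the analyte, and random order keeps drift from favouring either tissue. Even halving both signals leaves their ratio intact.

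We should therefore see tumour area ratios about twice those of the paired normal samples, given equal sample masses and equal additions of standard. If masses differ, we divide by mass first, and calibration should return about 300 and 150 ng/g.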